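How can something be broken while its test looks normal? Lidocaine makes mouse nerves release a peptide through two ion channels. At 30 mM, it also triggers release without them, so nerves lacking the channels seem unimpaired. At 10 mM, the defect is plain.

Likewise, two proteases clip the surface protein annexin A2 on cultured endothelial cells, leaving fragments of nearly equal size. Inhibit either, and a blot still shows a clipped band. Both assays record an outcome that has two sources.

**Exercise.**

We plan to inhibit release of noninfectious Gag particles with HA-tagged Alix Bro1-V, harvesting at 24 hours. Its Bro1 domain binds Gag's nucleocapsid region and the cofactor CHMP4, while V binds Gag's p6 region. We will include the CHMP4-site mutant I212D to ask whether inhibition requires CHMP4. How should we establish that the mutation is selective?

**Solution.** Gag has two attachments to this inhibitor, and either can deliver it to the beads, just as either protease delivers a clipped band. Co-immunoprecipitation with full-length Gag will therefore overstate selectivity. There is no equivalent of lowering the lidocaine dose here, so the second attachment must be removed.

Compare wild-type and I212D Bro1-V against full-length Gag, Gag lacking p6 and Gag lacking nucleocapsid, using the exact constructs from the release assay. Call a mutant selective only if each contact survives separately. I212D happens to fail this test: it binds full-length Gag, but not detectably Gag lacking p6. Report that it disrupts both CHMP4 binding and the nucleocapsid contact, so either or both may be required for inhibition.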